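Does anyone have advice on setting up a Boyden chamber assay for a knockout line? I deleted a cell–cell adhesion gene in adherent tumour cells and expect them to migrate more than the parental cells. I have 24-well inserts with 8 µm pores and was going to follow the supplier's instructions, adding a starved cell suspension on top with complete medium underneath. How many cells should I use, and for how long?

Seed about 40,000 cells per 6.5 mm insert and starve them there for 12 hours before they see any attractant. With the supplier's schedule, parental cells can get through before repairing the junctions you broke while harvesting. Thin seeding also leaves them unconnected. Either can make them look like your knockout.

Wash the cells and use serum-free medium, 100–200 µL above and 600 µL below. Check your supplements for insulin and IGF1, which can suppress junction formation. Next morning, carry the inserts over to wells with 10% serum without disturbing the upper chamber. Fix an extra one then to see what has already crossed. Give fast cells around six hours and slower cells 10–24, and report knockout over parental for each experiment.

The evidence is mostly from NECTIN1 in melanoma, so treat these numbers as starting points. Stain for α-catenin or your cadherin to make sure healthy parental cells have joined up by transfer, especially before concluding that the gene does nothing. If they stay viable, starving for 24 hours may widen the gap.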